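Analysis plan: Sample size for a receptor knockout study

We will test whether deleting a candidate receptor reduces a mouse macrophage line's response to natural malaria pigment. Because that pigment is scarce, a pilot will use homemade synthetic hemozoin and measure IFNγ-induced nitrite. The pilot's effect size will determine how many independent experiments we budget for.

Equal masses of hemozoin need not be equally potent. Loosely controlled synthesis gives nanocrystals that outstimulate parasite-sized synthetic crystals in one or more mouse macrophage lines. However, natural pigment can exceed unsized, acid-precipitated material, so an unchecked pilot could suggest too few replicates or too many.

We will acidify dropwise with stirring, confirm 0.8–1.0 µm crystals by electron microscopy, and include natural pigment at matched heme doses. If the responses agree, the synthetic effect will set the sample size. Otherwise, we will report the difference and calculate from the natural pigment's effect.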